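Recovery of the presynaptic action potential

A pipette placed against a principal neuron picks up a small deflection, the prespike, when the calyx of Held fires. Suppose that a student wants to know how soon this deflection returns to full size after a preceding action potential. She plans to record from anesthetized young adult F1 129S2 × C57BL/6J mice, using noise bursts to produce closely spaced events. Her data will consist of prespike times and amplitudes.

The choice of animal depends on which signal is recovering. Experiments on recovery from sound-evoked EPSP depression call for young C57BL/6J mice, with quiet cells analyzed separately, because the hybrids show very little such depression. This student is measuring the presynaptic spike. Its recovery can be measured in hybrids and needs no loss of synaptic strength, so the ordinary interval analysis applies.

First, measure each prespike from peak to trough and pair it with the time since the previous one. Next, divide the amplitudes by that cell's mean at long intervals, where amplitude has reached a plateau. This removes differences in scale caused by pipette placement. Group the values by interval, using narrow bins at the short end, where amplitude changes fastest. Then fit A(t) = 1 − a × exp(−t/τ), where t is the interval, a sets the size of the reduction and τ is the recovery time constant.

The student should keep her hybrids, fit each cell, and summarize τ by animal and then across animals.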